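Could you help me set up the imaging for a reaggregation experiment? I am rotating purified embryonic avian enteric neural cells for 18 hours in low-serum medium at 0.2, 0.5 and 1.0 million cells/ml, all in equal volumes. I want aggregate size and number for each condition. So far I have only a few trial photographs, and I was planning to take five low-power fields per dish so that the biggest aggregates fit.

These aggregates form by sharing out an almost fixed supply of cells, so their size determines their number. Expect similar diameters at your two lower densities, and smaller, disproportionately numerous aggregates at the highest, despite its more frequent collisions. Low power could miss those, while five fields could undersample your sparsest dish.

1. Count cells after recovery from sorting, and match rotation, harvest time and cell composition.

2. Pilot both extremes. Choose magnification to resolve the densest culture's small aggregates, trying 20× phase contrast first.

3. Set field number from the sparsest culture by dividing at least 50 by its count per field.

4. Tile whole samples for totals. For diameters, settle for five minutes, transfer the bottom 20 µl to a non-adhesive dish and swirl.

5. Define inclusion rules now, and record small or loose clusters separately so that exclusions cannot conceal shrinkage.

The evidence for this trend is narrow, so confirm it in independent preparations. If size drops but counts rise only proportionally, look for dead or unincorporated cells.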